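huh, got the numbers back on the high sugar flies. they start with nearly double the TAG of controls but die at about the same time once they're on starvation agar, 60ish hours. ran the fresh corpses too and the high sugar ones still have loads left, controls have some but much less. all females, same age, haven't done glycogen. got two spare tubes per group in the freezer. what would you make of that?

It looks as though something kills them before they can use their fat, and I'd check water and salt balance first. High sugar diets can leave flies dehydrated, and both groups dying together with fat left hints at a shared limit. What's the agar made in? PBS or drying vials could cap survival for both, though some residual TAG is normal.

Next would be trouble mobilising fat fast enough, so they die when glycogen runs out. They might also burn reserves faster. Subtract corpse TAG from starting TAG, per fly: a much bigger drop in the high sugar group supports faster use, though it wouldn't explain the leftovers. Make sure you've subtracted free glycerol too, as it inflates apparent TAG.

The quickest test is to rerun both groups on your current agar and on fresh 1% agar in plain water, kept humid and changed daily, with five vials of 20 each. If you can, include 2% agar with just the holidic diet's salts, trace metals and buffer. Females can last days longer on that than on PBS, though its advantage over water is less certain. If the high sugar flies now last longer and die leaner, it was the assay conditions. If nothing changes, sample live flies at 0, 24 and 48 hours to see whether TAG use stalls.

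I'd hold the freezer tubes until then, since two per group will only give a hint. Then measure glycogen, TAG and protein from the same homogenates alongside the new samples, taking the protein aliquot before heating the rest.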